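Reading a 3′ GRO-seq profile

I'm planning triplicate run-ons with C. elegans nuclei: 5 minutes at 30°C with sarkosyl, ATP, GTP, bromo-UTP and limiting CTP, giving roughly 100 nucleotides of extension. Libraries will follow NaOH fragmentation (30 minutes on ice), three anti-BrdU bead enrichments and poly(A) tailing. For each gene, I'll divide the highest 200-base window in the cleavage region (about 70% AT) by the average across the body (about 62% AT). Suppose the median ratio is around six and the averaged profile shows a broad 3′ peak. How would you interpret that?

The obvious reading is that engaged polymerase accumulates near gene ends. Could bromouridine capture simply favour the U-rich RNA there? Going from 62% to 70% AT raises U from roughly 31% to 35%, only about 1.13-fold. Even compounded over three enrichments, that gives about 1.4-fold, and the real bias should be smaller because fragments from either region generally carry several bromouridines, enough for capture. That cannot explain sixfold. Choosing the highest window raises the ratio somewhat, but would not create a broad peak in the averaged profile.

The accumulation is real, and is consistent with polymerase slowing or pausing during cleavage, polyadenylation and termination.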